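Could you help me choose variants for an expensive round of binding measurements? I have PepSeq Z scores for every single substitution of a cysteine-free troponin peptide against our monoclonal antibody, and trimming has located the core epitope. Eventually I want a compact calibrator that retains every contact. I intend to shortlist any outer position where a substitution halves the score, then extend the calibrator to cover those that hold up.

Your scores come from barcodes recovered after capture, so they reflect more than contacts. An introduced cysteine usually depresses recovery anywhere, despite its potential to dimerise, and could put much of each flank on your shortlist. Other flanking replacements swing either way without an amino acid trend.

First calculate median flanking cysteine Z divided by parent Z, since this tendency rests on limited evidence. Then inspect the remaining flanking spread. Shortlist only positions where most replacements abolish binding, check them against your trimming, and measure the finished calibrator's affinity directly.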